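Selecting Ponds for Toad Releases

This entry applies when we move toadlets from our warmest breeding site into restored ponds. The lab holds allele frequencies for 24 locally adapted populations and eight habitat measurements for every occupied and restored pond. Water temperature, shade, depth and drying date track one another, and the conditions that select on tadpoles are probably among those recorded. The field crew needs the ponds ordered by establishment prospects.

1. Standardize all ponds using one scaling, so differences are comparable.
2. Run one latent factor mixed model per variable. Fitting correlated variables together with so few populations produces noise that can outweigh the double-counting in separate runs.
3. Stack the coefficients into B (L SNPs by eight variables) to preserve cross terms.
4. Compute the genomic offset dᵀBᵀBd/L, where d holds pond-minus-source differences. Lower values predict better establishment.
5. Compare the order with environmental distance and flag conflicts, because this procedure lacks field validation.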